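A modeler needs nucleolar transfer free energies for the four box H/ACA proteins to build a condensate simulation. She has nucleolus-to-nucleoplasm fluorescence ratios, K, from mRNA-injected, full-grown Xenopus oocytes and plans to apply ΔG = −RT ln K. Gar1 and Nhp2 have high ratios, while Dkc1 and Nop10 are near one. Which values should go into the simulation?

Oocyte fluorescence counts only newcomers to nucleoli that already exist. If native molecules hold their sites throughout the experiment, tagged molecules contribute only unbound signal. K then stays near one, and the formula, which assumes equilibrium, returns roughly zero even for a tightly bound resident. This probably explains Dkc1 and Nop10, although their exchange rates are unmeasured. She should therefore withhold both values. Remeasure Dkc1 in embryos injected at the one- or two-cell stage and imaged after gastrulation, and pilot Nop10 likewise. Even then, treat the resulting energies as apparent values.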